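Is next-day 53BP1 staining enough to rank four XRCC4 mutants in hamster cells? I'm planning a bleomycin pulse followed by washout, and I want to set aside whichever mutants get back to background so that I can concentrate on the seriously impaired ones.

Run neutral comets on all four before setting any aside. Include wild type, use one bleomycin treatment for both assays, and sample untreated, at washout and at 24 hours.

Your system might be fine, but rankings can flip. In quiescent human cells after camptothecin, TDP1 H263A beats H493R at clearing foci yet does worse by comet at double the dose. Whether weak signalling or dose lies behind that, a matched comparison is the check you need. If a mutant's foci vanish while its tails stay above its own baseline, keep it and rank it by tail moment.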